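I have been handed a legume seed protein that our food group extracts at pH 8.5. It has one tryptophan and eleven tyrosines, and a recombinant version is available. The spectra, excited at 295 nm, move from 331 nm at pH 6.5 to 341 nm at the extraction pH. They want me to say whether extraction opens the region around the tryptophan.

Before I call this opening, I need to know what is emitting. Raising the pH could ionize an unusually acidic tyrosine, and tyrosinate absorbs at 295 nm and fluoresces at 340-345 nm. That could shift the band with no structural change. I will replace the tryptophan and scan the mutant at both pH values, matching concentration and settings. If it stays dark, I can interpret the shift normally. If it emits, I will put 7-azatryptophan at the site and probe it at 310 nm, checking that unlabelled protein gives no band.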